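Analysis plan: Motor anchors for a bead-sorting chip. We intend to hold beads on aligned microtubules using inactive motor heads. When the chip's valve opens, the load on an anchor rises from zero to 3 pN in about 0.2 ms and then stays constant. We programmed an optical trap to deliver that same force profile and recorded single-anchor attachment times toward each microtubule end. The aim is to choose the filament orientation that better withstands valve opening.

Most analysts would begin by comparing lifetimes at the plateau force, and we will do exactly that. The comparison can mislead when lifetimes after a jump are taken to describe a protein's grip regardless of loading history, because sudden loading may create an asymmetry that slow pulling does not. Our question, however, concerns survival after a sudden load, and the trap reproduces the load the anchors will meet. Any effect of the fast rise belongs in the answer, so slow ramps are unnecessary for this decision.

We will time each attachment from the onset of loading, retain early releases, and treat attachments that outlast the hold as right-censored. For each direction, we will plot a Kaplan–Meier survival curve. Where the decay is a single exponential, the release rate will be the number of releases divided by total attached time under load. Confidence intervals will come from resampling beads. We will recommend the orientation with better survival, if the difference is resolved, and specify that the recommendation applies to 3 pN reached in 0.2 ms.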